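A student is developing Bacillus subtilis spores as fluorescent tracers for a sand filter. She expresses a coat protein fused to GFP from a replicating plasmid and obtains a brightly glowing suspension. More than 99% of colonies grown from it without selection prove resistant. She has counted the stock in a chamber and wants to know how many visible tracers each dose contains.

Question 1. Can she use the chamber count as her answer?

Answer. Doing so could badly overstate the visible dose. Plasmid-bearing spores can be resistant yet dark, since fluorescence also needs expression, maturation and attachment.

Question 2. Which strain would serve her better?

Answer. She should integrate one copy at amyE, accepting weaker fluorescence for labeling that may exceed 90%.

Question 3. How does she calculate the dose?

Answer. She selects a few hundred spores in brightfield, scores them against untagged spores, and multiplies the chamber count by the fluorescent fraction. This check is essential because the expectation comes from another species' exosporium proteins.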